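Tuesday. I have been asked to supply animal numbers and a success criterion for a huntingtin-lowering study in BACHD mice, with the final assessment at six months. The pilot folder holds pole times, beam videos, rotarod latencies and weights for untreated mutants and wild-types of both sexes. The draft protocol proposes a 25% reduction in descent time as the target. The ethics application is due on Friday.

Before calculating anything, I need to know which way recovery would move these times. BACHD mice aged 2 to 12 months can descend faster than wild-types despite poor rotarod performance, as can young N171-82Q mice. If ours do, the draft would reward becoming more abnormal, and an effective treatment could fail. The direction varies with model, age and task, and is inconsistent across laboratories, so I will check our pilot first.

I will define success as movement toward wild-type values, even if that means taking longer. Beam slips or rotarod latency should be primary, since a short descent could simply be a slide. Pole time can be secondary, reported with slides and falls.

For 80% power at a two-sided alpha of 0.05, I need about n = 16σ²/(fΔ)² per group. Here σ is the endpoint's pilot standard deviation, Δ is the genotype gap and f is the fraction rescued. Half rescue of a gap of one standard deviation would require 64 mice per group. I will estimate each sex separately, because pooling can inflate variance.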